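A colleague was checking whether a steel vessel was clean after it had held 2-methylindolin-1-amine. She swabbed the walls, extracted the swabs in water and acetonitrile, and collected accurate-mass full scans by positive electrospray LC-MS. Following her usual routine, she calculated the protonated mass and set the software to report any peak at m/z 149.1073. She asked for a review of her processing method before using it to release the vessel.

This method could pass a dirty vessel. The residue oxidises readily, so most of its signal may lie two hydrogens lower, outside her window. She should reprocess with [M+H−2H]⁺, m/z 147.0917, as the main trace, without demanding 149.1073 at low levels. Protonated 2-methylindol-1-amine, its degradant, has the same formula as that lower ion, so a hit counts only at the amine standard's retention time, separated from the degradant. Since the behaviour is not established across instruments, she should confirm the choice with fresh standard spiked into a blank swab extract.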